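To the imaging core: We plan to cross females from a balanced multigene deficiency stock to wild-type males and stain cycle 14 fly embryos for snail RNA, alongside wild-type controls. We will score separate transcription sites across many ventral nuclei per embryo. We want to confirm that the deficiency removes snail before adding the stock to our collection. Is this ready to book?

Your cross resembles one that causes trouble in dosage studies. A large deletion can affect several functions at once, and in a mother it probably changes the egg. Her embryos can express more snail, making partial compensation seem complete. Anyone measuring compensation should therefore cross both ways and use the paternally supplied deficiency for the estimate.

That effect may well occur in your embryos, but it misleads only when the answer rests on the amount of RNA. Yours rests on the number of loci. A remaining copy may shine more brightly, but it cannot create a transcription site on a chromosome that lacks the gene.

Go ahead with the cross as written. If snail is deleted, about half the offspring should show just one active locus per ventral nucleus, while their siblings and the controls commonly show two.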